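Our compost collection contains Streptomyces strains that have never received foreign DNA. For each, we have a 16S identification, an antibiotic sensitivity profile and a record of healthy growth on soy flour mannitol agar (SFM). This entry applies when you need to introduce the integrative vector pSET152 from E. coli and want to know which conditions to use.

1. Pour casein starch agar as well as SFM for your very first mating, adding 10 mM MgCl₂ to both. Use 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7. A strain can thrive on SFM yet produce no exconjugants there. The reason is unknown and the evidence is narrow, so let your own plates decide.

2. Prepare both S17-1 and ET12567/pUZ8002 donors. S17-1 methylates its DNA, but recipients that tolerate this may yield over ten times more colonies.

3. Give spores ten minutes at 50 °C and two hours in broth at 37 °C to start germination. Plate 10⁸ with 10⁸ washed donors in every combination, including plasmid-free donors to reveal background growth.

4. After 14–20 hours at 30 °C, overlay with nalidixic acid and apramycin at levels checked for your strain.

5. Wait at least ten days, then restreak shiny, nonsporulating colonies on selective agar without added magnesium or calcium. These salts can disguise real exconjugants. Verify integration by PCR.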